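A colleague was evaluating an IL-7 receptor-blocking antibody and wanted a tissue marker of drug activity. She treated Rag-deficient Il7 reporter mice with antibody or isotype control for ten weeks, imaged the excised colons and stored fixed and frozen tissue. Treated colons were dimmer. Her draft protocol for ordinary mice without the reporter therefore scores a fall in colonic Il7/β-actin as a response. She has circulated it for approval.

The scoring rule should wait, because a working antibody could raise that ratio. Light depends on how many producers there are and how active each is. In qPCR, lost epithelium takes both Il7 and β-actin with it, so cell number mostly drops out.

T-cell restoration in lymphopenic mice shows the risk. By consuming IL-7, T cells reverse epithelial overgrowth and lower the intestinal reporter signal. They also appear to relieve IL-7 receptor-dependent repression of Il7, so colonic Il7/β-actin can rise. Receptor blockade might do both too. That is an extrapolation, and the transfer results themselves are mixed across laboratories, so she should check it as follows.

First, and most importantly, she should measure producers per crypt, crypt height and Ki67 in the fixed tissue. She should also note any leukocyte infiltration, which adds reference RNA.

Second, she should run Il7/β-actin on the frozen tissue without presuming a direction.

Third, she should divide relative light by relative producer number. If, hypothetically, light fell to 0.6 and producers to 0.5, activity per cell would be about 1.2, and qPCR should edge upward.

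Fourth, she should treat Rag-deficient mice that also lack the receptor. They should show no hyperplasia, have higher Il7 mRNA from the outset and be unaffected by antibody. Treated receptor-competent mice should approach their level.

Fifth, she should add T-cell recipients as a comparison. Attributing their response to consumption requires showing that engrafted receptor-deficient T cells leave hyperplasia intact, and that mice carrying only irrelevant naive T cells resemble the recipients.

Finally, she should validate the marker in the intended animals. Mice with normal lymphocytes already consume IL-7 and have no such overgrowth to reverse, so their response may differ. Neither readout measures available IL-7 protein, and a claim about transcription per cell would need nascent RNA from sorted producers.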